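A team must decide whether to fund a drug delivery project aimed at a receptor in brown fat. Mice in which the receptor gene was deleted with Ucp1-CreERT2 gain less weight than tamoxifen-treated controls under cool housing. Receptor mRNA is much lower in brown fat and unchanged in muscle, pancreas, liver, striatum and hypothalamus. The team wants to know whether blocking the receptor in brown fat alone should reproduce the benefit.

Bulk qPCR averages over the cells collected and says nothing about structures left behind. The funding decision depends on where deletion actually occurred.

**Question 1. Do these data establish that brown fat is the right delivery target?**

They make it the leading candidate. However, Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while other brain regions and peripheral organs show normal mRNA. A larger organ panel could still omit that structure, and whole brain would dilute it. If affected cells supplied a fraction f of the transcript, complete loss adds −log2(1 − f) cycles, or only about 0.04 when f is 3%.

**Question 2. How should the team locate the deletion?**

They should first cross this same inducible line to Rosa26-tdTomato and reproduce their experimental age, dosing and temperature. Cre-negative mice reveal background fluorescence, and carriers without tamoxifen reveal leakiness. Next they should view a wide range of organs under a fluorescence stereomicroscope and cut sections, keeping the plexus within the ventricles.

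Only then should they choose PCR samples. Each fluorescent site needs its own test for the recombined receptor allele, or an in situ probe for the deleted exon, because reporters may recombine more readily. They should also measure receptor mRNA in white fat after cool housing, where deletion depends on whether Cre expression overlapped with tamoxifen.

**Question 3. What would justify funding, and what can the proposal say today?**

If no additional site loses a receptor that could influence weight, the brown fat rationale is stronger. Otherwise, the team should first reproduce the benefit through local deletion in brown fat or an independent driver. Today's proposal should list the tested tissues and identify the choroid plexus as an unexamined site of reporter recombination. The evidence there is slight and shows no physiological effect. If the plexus does not express this receptor, the concern matters little.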